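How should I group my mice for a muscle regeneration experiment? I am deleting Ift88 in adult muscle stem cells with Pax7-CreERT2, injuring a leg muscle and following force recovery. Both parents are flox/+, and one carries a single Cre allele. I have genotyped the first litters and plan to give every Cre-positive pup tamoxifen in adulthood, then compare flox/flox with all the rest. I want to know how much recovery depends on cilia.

**Best answer:** Use only the Cre-positive +/+ littermates as controls. Deleting even one Ift88 copy in these cells can reduce ciliation and regeneration, so Cre-positive flox/+ mice are a partial-loss group. Leave them out or report them separately.

Pooling multiplies the true difference by (1 − ph), where p is the heterozygous share of controls and h is their fraction of the knockout deficit. Your cross gives p = 2/3. If h were 0.5, you would lose a third of the effect and need about 2.25 times as many mice per group.

For 80% power at 5% significance, plan on n ≈ 16(SD/difference)² per group, using pilot estimates. Breed about 8n pups, since each required genotype makes up one eighth of the offspring. Measure tetanic force before injury and on days 7 and 14, dividing by each mouse's baseline.

Evidence on the size of h is thin. You can estimate it from your own group means as (control − heterozygote)/(control − knockout), but a nonsignificant gap among a few mice is no reason to pool.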